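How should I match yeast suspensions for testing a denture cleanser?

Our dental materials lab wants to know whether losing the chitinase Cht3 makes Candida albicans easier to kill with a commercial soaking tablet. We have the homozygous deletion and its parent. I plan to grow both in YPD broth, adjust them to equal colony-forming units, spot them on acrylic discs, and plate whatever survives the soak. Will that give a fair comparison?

Equal colony counts will not give you equal cell numbers. Broth-grown cht3Δ/Δ cells remain joined after division, and a group of five forms just one colony. That group also still forms a colony if four of its members die, which hides killing. Sonication is unreliable because the cells are connected at their septa.

You can avoid this at the growth stage, because the mutant appears to separate normally on Winge agar. Pour plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Give each strain 24 hours at 30°C, transfer it to a fresh plate by streaking, and give it 14 more hours at that temperature. Scrape the growth into PBS, wash it, and prepare your spotting suspensions without returning to broth.

Support for this is only qualitative, so inspect a few hundred particles from each suspension and divide cell bodies by particles. The two ratios should be close. Check again after recovery from the acrylic, and state the growth conditions, since cleanser sensitivity may differ between plate and broth cells.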